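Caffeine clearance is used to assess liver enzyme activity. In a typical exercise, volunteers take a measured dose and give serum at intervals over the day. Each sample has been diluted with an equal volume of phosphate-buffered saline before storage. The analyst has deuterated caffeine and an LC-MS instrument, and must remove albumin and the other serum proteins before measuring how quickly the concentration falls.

A saline diluent causes trouble when the analyte is a small protein. Such targets need plain water and about 60% acetonitrile, since salt makes them precipitate along with albumin. Caffeine, however, is a small molecule that stays dissolved whether or not the saline is present, so ordinary protein precipitation is appropriate. Add the internal standard, followed by three volumes of cold acetonitrile. Vortex, centrifuge at 12,000 × g for 10 minutes, and dilute the supernatant in aqueous mobile phase. Quantify against matched calibrators, allowing for the initial twofold dilution.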